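This applies when measuring poly(A) tail composition by 3′ adapter ligation, RT-PCR and short-read amplicon sequencing. In sea anemone maternal c-mos and cyclin mRNAs, this approach shows uridine about as often as adenosine at the first tail position, with less downstream. Ribodepleted RNA-seq shows roughly tenfold less uridine at that position. Sanger clones also show less, and nanopore direct RNA sequencing shows no enrichment at either end of the tail.

The amplicon workflow probably overrepresents uridine at the junction between UTR and tail, though which step would do so is unknown. Homopolymer errors and incomplete UTR trimming are possibilities. Alternatively, the uridine could be real on short-tailed or stage-specific molecules that other methods undersample.

Measure the same transcripts at the same stage in independently prepared libraries, including one made without adapter-anchored, gene-specific PCR. More reads from the original library share its biases, and Sanger clones share its ligation and RT-PCR steps. Use ribodepleted RNA-seq reads that span the junction, where a few dozen distinguish nearly half from a few percent. Direct RNA sequencing provides another independent comparison.

One way to call tails is to take the bases between UTR and adapter in merged reads. Check the junction against the genome, then divide the uridine count at each position by the number of tails reaching it. A reverse transcription primer ending in five thymidines selects A-ended molecules, so do not use it to count U-ended tails.

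For each transcript, compare whether non-A bases occur, how frequent they are and where they lie. Even RNA-seq and direct RNA sequencing can disagree sharply on frequency, so treat neither as ground truth.

To check whether the workflow creates the signal, spike in a synthetic RNA carrying the target's UTR end and a pure A tail. Junction uridine in its reads at a level near the sample's shows that the workflow can account for the signal. A clean spike still leaves endogenous enrichment needing independent confirmation.

The discrepancy holds for sea anemone c-mos and cyclin mRNAs around the egg stage, with thymidine-ended priming and 35 PCR cycles. For other species, tissues or protocols, count junction reads in existing stage-matched ribodepleted data as a cheap precaution, and confirm the pattern before starting mechanistic experiments.

Amplicons do agree with gel assays on the direction of tail length changes in these mRNAs. Use them for that purpose, processing stages in parallel and checking the trend on a gel.

For composition, interpret only features that agree across methods. By default, report unconfirmed junction uridine as an unresolved amplicon observation and infer no mechanism from it.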